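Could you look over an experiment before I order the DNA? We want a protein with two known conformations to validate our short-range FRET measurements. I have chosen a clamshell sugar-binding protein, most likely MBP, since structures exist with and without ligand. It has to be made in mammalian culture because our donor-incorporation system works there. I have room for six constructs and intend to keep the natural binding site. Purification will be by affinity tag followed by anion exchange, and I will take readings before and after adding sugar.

The most important decision is the binding site, and I would weaken it. Your design assumes that purified protein in sugar-free buffer is empty. MBP made in mammalian cells can instead arrive shut, apparently around something it picked up in the cell, and stay shut through washing and ion exchange. Its modest affinity for maltose is no guarantee that another molecule will let go. You would then measure the closed conformation twice and label one reading open.

Here is how I would proceed.

First, use W340A as the background throughout. Spend two constructs on distance pairs, one that contracts on closure and one that expands. Spend two more on matching controls without the acceptor site.

Second, titrate the labeled mutant with maltose. Expect half saturation near 280 µM, compared with about 2 µM for wild type. From occupancy = [L]/(Kd + [L]), a working concentration of 10 mM gives about 97% bound protein.

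Third, record donor intensity before and after adding acceptor, both with and without sugar. If Q is the fraction of fluorescence remaining, the corrected efficiency is E = 1 − Q(sample)/Q(control).

Fourth, require the two efficiencies to move oppositely, level off, and change by roughly what the structures predict. Only then assign the open structure to the sugar-free reading.

Fifth, obtain distances from r = R₀(1/E − 1)^(1/6). A slightly small movement can reflect a spread of distances. To allow for that, fit the mean of a Gaussian-averaged Förster curve, assuming an 8 Å full width at half maximum and checking 6–9 Å. This will not explain a completely absent response.

Your last two constructs can carry the natural pocket as a check. That is worthwhile because the host ligand is unidentified and the evidence is limited to MBP from HEK293T cells. For another protein or host, treat carryover as a possibility to test.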